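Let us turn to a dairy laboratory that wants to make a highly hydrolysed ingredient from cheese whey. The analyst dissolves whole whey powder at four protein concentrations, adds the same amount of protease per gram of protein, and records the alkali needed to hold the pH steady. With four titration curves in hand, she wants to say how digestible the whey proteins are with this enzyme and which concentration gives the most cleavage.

You may be tempted to trust her thinnest solution. But whey brings minerals and other small molecules along, and each unit of enzyme meets the same amount of them at every dilution. In citrated plasma, dialysable components can take about a third off measured Alcalase hydrolysis even in dilute mixtures. We cannot assume that whey behaves likewise, so she should test it first.

She keeps some whey untreated and dialyses the rest cold, choosing a membrane tight enough to retain its small proteins. She replaces the distilled water until its conductivity stays near the fresh value. Then she remeasures protein, recalculates the doses, and digests both versions at her lowest and highest concentrations.

The percentage of bonds cleaved is 100VN/(mαh). Here V is millilitres of base, N is normality and m is grams of protein. She needs h, the peptide bond content in meq/g, for whey, and α, the amino group dissociation, for her pH and temperature.

If dialysis lifts the dilute result, that run was never the ceiling. If it erases the trend, she should not blame protein concentration.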